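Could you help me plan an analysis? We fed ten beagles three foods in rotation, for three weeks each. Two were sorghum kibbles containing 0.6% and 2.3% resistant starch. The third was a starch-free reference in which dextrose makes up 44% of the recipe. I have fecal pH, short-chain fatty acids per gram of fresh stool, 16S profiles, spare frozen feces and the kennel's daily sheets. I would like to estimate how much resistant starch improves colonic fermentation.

Most people would start by testing each kibble against the reference. However, that much dextrose can cause diarrhea, probably by drawing water into the gut. The resulting high pH, low fatty acids and disturbed microbiota would make sorghum look prebiotic.

Start with the kennel sheets. Labs have had mixed results, so check how your own beagles coped. Tabulate stool score, intake and weight change by diet, looking for scores of 3.5–4 on a scale from 1 (liquid) to 5 (hard). Dry some spare feces and divide each wet acid concentration by the dry matter fraction. This corrects dilution but cannot repair a sick control.

Then run all three pairwise contrasts. Suspect the reference if both kibbles differ from it similarly. If it caused diarrhea, report that as the likely source of those differences and base your estimate on the two kibbles, provided both were tolerated. Even a fourfold step at such low levels may barely move total acids or microbiota. Next time, pilot a thoroughly extruded sorghum control.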